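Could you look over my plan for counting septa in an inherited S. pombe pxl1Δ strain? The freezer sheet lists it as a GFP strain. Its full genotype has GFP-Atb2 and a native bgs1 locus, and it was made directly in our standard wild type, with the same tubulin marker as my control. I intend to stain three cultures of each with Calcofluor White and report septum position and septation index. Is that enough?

Off-center septa arise in pxl1Δ when rings slide before the septum appears. Strains carrying integrated N-terminal GFP-Bgs1 show a milder defect, but your GFP is on tubulin and your bgs1 is native in a standard background, so that suppression does not apply.

Stain early log-phase cells at 50 μg/ml. Measure length L and septum-to-nearest-tip distance d, and report the fraction with 100 × (L/2 − d)/L above 10%. Count singly septated and multiseptated cells separately. Go ahead with your pair, and report the difference as the pxl1Δ defect.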